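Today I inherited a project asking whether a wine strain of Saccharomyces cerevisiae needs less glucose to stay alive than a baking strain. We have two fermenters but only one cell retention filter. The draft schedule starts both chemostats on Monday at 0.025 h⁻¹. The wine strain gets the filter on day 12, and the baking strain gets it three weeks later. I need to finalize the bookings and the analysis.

That schedule gives one strain 12 days in chemostat and the other 33, so I could not separate strain from history. Being at steady state does not guarantee that cells will adapt equally when glucose gets scarcer. In recombinant Komagataella phaffii, a longer slow chemostat can raise subsequent maintenance and lower viability. I cannot assume the same effect in Saccharomyces, but matching is a cheap precaution.

I will count backward from each filter booking. Seven volume changes take 7/0.025 = 280 hours, so each continuous feed starts that long before its switch, with inoculation earlier by the length of the batch phase. I will confirm steady state and cap the chemostat at 12 days. The baking strain can wait in the freezer.

For each run, I will follow dry weight and viability, correct for retained dead cells, and fit maintenance as the specific glucose uptake left after growth and product formation. Any run that overshoots gets analyzed separately. If we need more scheduling freedom, I will first test two durations in replicate.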